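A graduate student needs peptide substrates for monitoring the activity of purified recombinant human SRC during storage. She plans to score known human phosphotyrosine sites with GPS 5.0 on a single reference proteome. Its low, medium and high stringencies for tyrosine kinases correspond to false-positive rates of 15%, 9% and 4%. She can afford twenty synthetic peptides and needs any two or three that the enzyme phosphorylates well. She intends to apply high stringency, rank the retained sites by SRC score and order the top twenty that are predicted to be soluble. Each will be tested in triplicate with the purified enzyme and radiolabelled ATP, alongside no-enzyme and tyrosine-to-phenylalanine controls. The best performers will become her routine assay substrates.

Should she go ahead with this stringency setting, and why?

A stringent threshold trades missed substrates for fewer false leads, so its value depends on which mistake is costly. Someone cataloguing every SRC target would worry about the real sites it discards. This student needs only two or three good peptides and does not care which, so missing hundreds of others costs her nothing.

Notice also how the threshold interacts with her ranking. Relaxing it adds sites with lower scores, which fall below those she already has. Provided twenty soluble candidates pass at high stringency, all three settings produce the same order. With many thousands of known human phosphotyrosine sites to score, a shortage is very unlikely.

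The 4% figure could mislead if she took it to mean that 96% of her peptides will work. It describes how often negative sites pass the cutoff, and says nothing directly about the success rate among her purchases. Her plan, however, needs only 10% to 15% of the very best candidates to succeed.

A subtler question is whether a predictor trained on sites in proteins can choose free peptides. In cells, phosphorylation by SRC can depend on localization and on docking through its SH2 and SH3 domains, help that a short peptide will usually lack. Some high scorers may therefore be slow substrates. Yet the score rests on the sequence immediately around the tyrosine, which is exactly what a peptide retains, and SRC readily phosphorylates suitable short peptides. The predictor may also confuse SRC sites with those of related kinases, but that hardly matters when purified SRC is the only kinase in the tube.

Finally, she tests every prediction with the enzyme she intends to monitor. Radiolabelled ATP measures phosphate transfer directly, the no-enzyme controls reveal background, and the phenylalanine substitutions show whether the signal depends on the intended tyrosine. Triplicates let her distinguish strong performers from noise. A wrong prediction thus costs her one candidate and is unlikely to end up in the routine assay.

She is very likely to find the two or three substrates she needs, and should go ahead with high stringency as planned.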